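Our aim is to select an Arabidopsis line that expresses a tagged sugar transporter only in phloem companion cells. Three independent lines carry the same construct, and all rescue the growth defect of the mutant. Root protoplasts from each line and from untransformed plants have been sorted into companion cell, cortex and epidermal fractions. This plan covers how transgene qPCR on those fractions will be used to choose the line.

Transgene signal arises from either RNA strand, because random priming copies both. This may explain a mouse precedent: despite sharing a promoter, RIP-OVAhi shows thymic Ova only in mature medullary epithelium, while RIP-mOVA shows it in dendritic cells and other antigen-presenting populations. Whether our plants behave similarly is unknown, and rescue cannot tell us.

We will survey every line. Unexpectedly positive fractions will be reverse transcribed separately with the reverse primer (sense), the forward primer (antisense) and no primer (background). Selection will rest on sense copies above background, confirmed in situ.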